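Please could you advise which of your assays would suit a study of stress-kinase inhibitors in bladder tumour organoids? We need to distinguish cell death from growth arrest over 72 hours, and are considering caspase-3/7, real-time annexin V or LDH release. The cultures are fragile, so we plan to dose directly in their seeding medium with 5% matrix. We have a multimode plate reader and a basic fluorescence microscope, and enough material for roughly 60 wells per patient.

I'd use real-time luminescent annexin V with a membrane integrity dye. It needs no washes and follows the same wells, catching death that one caspase-3/7 endpoint could miss. LDH suffers from background accumulated in unchanged seeding medium.

Check that medium for Y-27632, a survival supplement that can mask killing by GCN2 inhibition. This may not hold for your drugs or tissue, so pilot vehicle and drug with and without washout, checking that your organoids tolerate withdrawal.

Add the reagents at dosing in white, clear-bottom plates, then read at 0, 6, 24, 48 and 72 hours, taking brightfield pictures daily. Check in the pilot that the signal lasts 72 hours in your matrix, and rely on the dye for late readings if it fades. Stalled growth without rising death signals indicates arrest. A final 3D ATP measurement supports this, although stress-kinase inhibitors can alter ATP per cell.

Sixty wells cover three inhibitors at five doses in triplicate, six vehicle wells, and three each for staurosporine, an arrest control and baseline ATP. Add cell-free matrix blanks too.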